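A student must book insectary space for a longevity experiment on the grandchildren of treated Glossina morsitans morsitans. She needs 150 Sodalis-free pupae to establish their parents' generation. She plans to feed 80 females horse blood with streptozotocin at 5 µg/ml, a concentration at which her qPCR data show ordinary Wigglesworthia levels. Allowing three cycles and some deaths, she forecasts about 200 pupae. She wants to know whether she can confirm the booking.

**Does the forecast justify the booking?**

It does not, because she can expect 80 pupae at most. Concentrations of 2.5–20 µg/ml cause ovarian atrophy, limiting each mother to one larva in total. Wigglesworthia remains abundant while this happens, so its density cannot predict her yield.

**What treatment would make several cycles possible?**

She should supply 0.5 µg/ml at every feed, roughly every 48 hours from emergence onward, and mate the females when they are three to four days old. Mothers then remain fertile and produce offspring without Sodalis. She should store each cycle's pupae separately and discard none.

**What must she know before fixing dates?**

Support for this dose is limited to one colony, so she needs her own count of larvae per surviving female, against untreated controls, over two or more cycles. She must also identify cleared cohorts by exochitinase qPCR and microaerophilic culture, using untreated positives, and verify normal Wigglesworthia and Wolbachia ratios to host DNA. That yield sets the cage numbers. The timetable must include drug-free intercrossing and confirmation that the grandchildren remain clear.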